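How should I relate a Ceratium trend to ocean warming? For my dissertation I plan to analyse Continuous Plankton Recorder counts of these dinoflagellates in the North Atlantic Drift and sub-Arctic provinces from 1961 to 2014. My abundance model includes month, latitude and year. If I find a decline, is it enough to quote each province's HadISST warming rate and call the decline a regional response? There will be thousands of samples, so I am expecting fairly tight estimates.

No. You also need the temperature trend at the places and times that were sampled. In both your provinces it differs from the provincial trend, even after month and latitude are included. Sampled temperatures can be flat or falling while the province warms, and the discrepancy can be as big as the whole signal of around 0.01–0.02°C per year, or bigger. Thousands of samples give you precision, but they do not make shipping routes representative.

Do this separately for each province:

1. Check the boundaries. Leave out any province that is largely ice-covered or reaches far outside the survey.
2. Match each plankton sample to its 1° HadISST cell, year and month. Those temperatures form your first dataset.
3. Take all HadISST cell-months in the province for 1961–2014 as the second. Using one product for both keeps differences between temperature sources out of the comparison.
4. Fit this to each dataset: temperature = month effect + a × (latitude − mean latitude) + b × (year − 1961) + Normal error.
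5. Tabulate both estimates of b with their 95% intervals and compare them. Ignore any fixed offset between the datasets. Also, don't accept matching seasonal curves or north–south gradients as evidence that the year trends match.

As for the reason, temperature varies much more across space and season than it has risen over these decades, so modest changes in sampling can create or mask a trend. Routes moving longitudinally into colder water could be responsible, as could uneven sampling of warm and cool decades. The comparison picks up a mismatch from any cause, though it neither identifies the cause nor repairs your abundance trend.

Matching slopes would justify quoting the regional rate, but in these two provinces you should expect them to differ. Your Ceratium trend is not necessarily biased when they do. The cautious first step is to show both temperature slopes and write "Ceratium declined in the recorder samples" in place of calling it a province-wide response to warming.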